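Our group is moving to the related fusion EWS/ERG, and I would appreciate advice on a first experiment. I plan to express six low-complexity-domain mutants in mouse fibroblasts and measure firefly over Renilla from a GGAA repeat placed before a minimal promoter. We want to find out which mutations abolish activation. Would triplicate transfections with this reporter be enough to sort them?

Replicates will not reveal whether the answer depends on the reporter. With EWS/FLI, the mutant DAF looks nearly dead on an isolated repeat but matches wild type on the NR0B1 promoter in human HEK293-EBNA cells, and it is partly active in A673 sarcoma cells. Your fusion and cells may behave differently, but that is good reason to check.

Choose a repeat-containing promoter that wild-type EWS/ERG activates in your cells. Clone about 1.6 kb, including the repeat and transcription start site, into a promoterless firefly vector. Use that same repeat in your minimal reporter, and make repeat-free versions of both. Credit the repeat only where deleting it lowers induction.

Run all six mutants beside wild type, empty vector and an EWS-domain deletion at comparable protein levels. Divide each firefly/Renilla ratio by the empty-vector ratio, and compare with wild type separately for each reporter.

A full native signal would not establish full function, which needs tests on endogenous targets. Keep any mutant that works on either reporter off your inactive list.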